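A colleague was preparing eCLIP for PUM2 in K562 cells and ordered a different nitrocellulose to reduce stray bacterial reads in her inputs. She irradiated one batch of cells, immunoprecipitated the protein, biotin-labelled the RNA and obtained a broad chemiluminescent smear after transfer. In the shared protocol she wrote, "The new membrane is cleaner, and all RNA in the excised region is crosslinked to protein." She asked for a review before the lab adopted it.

Add a non-crosslinked immunoprecipitation from the same number of cells, and split both samples between the old and new products. Her single lane cannot distinguish complexes from free sample RNA held by the membrane. This remainder is often around a tenth of the signal and can exceed a fifth, though such estimates cover few products. Bacterial reads address a separate property, and a membrane can improve on that count while worsening on retention.

For each product, she should measure the excision window in adjacent lanes without saturation, correct for local background, and calculate crosslinked divided by non-crosslinked intensity. The reciprocal approximates the fraction independent of UV. Five is a reasonable informal ratio below which to investigate.

Even a poor ratio would not justify rejection without libraries from both membranes. She should compare fold-enrichment over size-matched input, significant peaks, and repetitive and abundant RNA families, taking replicate agreement as her standard. These profiles usually hold up.

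The protocol should read, "Transfer enriches for crosslinked RNA, with a remainder of non-crosslinked RNA that depends on the membrane product."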